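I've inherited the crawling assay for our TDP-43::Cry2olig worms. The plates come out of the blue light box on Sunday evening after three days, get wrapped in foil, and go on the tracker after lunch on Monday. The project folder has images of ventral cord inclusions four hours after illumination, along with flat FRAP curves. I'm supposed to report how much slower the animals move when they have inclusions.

Will there be any inclusions left by Monday afternoon? Flat FRAP only rules out fast exchange. They can look frozen at six hours and be gone near twelve, with the protein eventually mostly nuclear.

Reports from elsewhere conflict, so I need our own lifetime. I'll unwrap separate plates at 0, 1, 6, 12, 16 and 24 hours and count inclusions above the never-lit background. Tracking belongs in the period before that count falls. Meanwhile, I'll move lights-off to Monday noon, finish within six hours, and check siblings under the microscope.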